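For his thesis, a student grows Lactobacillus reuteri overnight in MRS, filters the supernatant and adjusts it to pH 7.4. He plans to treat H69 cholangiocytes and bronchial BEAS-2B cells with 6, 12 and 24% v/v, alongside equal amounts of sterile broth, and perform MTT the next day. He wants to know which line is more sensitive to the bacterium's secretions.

1. Why might BEAS-2B misleadingly look more sensitive?

Broth alone can halve its signal near 3%, against roughly 30% for H69.

2. Why won't his controls fix that?

At every planned dose, broth injury would probably dominate in BEAS-2B, leaving too little signal for dependable division.

3. How should he redesign the plate?

He should give both lines twofold dilutions of supernatant and pH-matched broth from 4% to 0.0625%, which also checks those lightly established tolerances. He should then compare supernatant viability divided by broth viability only where both broth controls retain about 90%.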